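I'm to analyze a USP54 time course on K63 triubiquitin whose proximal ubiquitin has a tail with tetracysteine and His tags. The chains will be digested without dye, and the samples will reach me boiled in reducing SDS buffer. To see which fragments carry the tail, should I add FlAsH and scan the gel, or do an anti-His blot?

A detection reagent that meets an enzyme can distort the activity being measured, and this pairing is a known example. FlAsH impairs USP54, perhaps by binding its cysteines, which is why chains labeled before digestion should carry TAMRA–maleimide and be compared with unlabeled ones.

But inhibition needs a reaction that is still running. My samples will be denatured before they see any dye, so the amount of each fragment is already fixed.

FlAsH is the better choice, then, and I'll ask for TCEP as the buffer's reductant, since concentrated DTT can compete with the tag for the dye. It can label tetracysteine tags in reduced, denatured samples, and it spares me a transfer and antibody incubations. I'll add it to the stopped samples, run the gel, scan it, and finish with Coomassie.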